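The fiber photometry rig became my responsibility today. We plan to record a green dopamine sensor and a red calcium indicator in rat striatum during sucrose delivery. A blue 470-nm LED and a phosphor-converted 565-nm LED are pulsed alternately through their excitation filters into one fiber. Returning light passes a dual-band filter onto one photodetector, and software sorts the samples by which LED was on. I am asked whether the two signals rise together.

My detector cannot see color, so a "red" sample is whatever the 565-nm LED happens to excite. Its output includes a violet peak near 425 nm. If that slips past the excitation filter, dopamine sensor fluorescence lands in the calcium trace and could mimic a shared rise. Our dichroics might reject it, but I cannot assume so.

First I will check the full transmission curves. Optics verified to block violet would settle the matter, as would a separate red-only detector. Otherwise, a 450-nm longpass goes in front of the 565-nm LED. I cannot predict the leak's size, particularly as many sensors respond weakly to their ligand under violet light. I will therefore record from a rat expressing only the dopamine sensor, with the longpass in and out. Losing more signal than the filter's ordinary attenuation explains means there was a leak and affected sessions must be redone.

My instinct was simply to compute F470 − C × F565, with C the blank-subtracted slope of F470 against F565 for pure red protein. That only removes red from green, and it presumes F565 is clean. It waits until the optics pass.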